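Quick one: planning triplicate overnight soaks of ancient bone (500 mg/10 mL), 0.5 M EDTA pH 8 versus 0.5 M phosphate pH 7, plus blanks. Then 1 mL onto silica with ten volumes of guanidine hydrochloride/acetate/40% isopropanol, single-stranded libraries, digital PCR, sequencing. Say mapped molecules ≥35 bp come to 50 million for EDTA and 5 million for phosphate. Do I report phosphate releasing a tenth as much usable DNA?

Yes. Provided the triplicates agree and the blanks are low, report that phosphate yielded about a tenth as much usable DNA as EDTA under these soak conditions. The counts should be library totals, meaning digital PCR molecules multiplied by the fraction of reads that map at ≥35 bp, so that sequencing depth doesn't set the ratio.

I did consider whether phosphate might simply bind worse at the silica step. However, ten volumes of binding buffer dilute either extract to about 45 mM, leaving guanidine, isopropanol and acetate to govern binding in both. Phosphate at pH 7 should be no harder for the acetate to acidify than EDTA at pH 8, and this chemistry recovers fragments of 35 bp and above well. A tenfold selective loss there is implausible.

The difference also makes chemical sense: EDTA dissolves the mineral and frees DNA trapped inside, whereas phosphate mainly displaces it from accessible surfaces. Give both yields per milligram of bone, allowing for the 1 mL taken from 10 mL, with the spread across replicates.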